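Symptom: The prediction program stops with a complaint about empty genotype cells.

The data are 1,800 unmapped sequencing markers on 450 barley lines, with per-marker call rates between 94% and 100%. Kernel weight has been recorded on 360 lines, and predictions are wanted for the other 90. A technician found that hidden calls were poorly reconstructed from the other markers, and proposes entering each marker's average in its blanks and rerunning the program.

Assessment: Marker averages can cost prediction accuracy when a large share of calls is absent, such as half or more. They then pull lines strongly toward the population average, and a method such as random forest imputation may improve trait prediction even though it recovers hidden calls badly.

Here, no marker lacks more than 6% of its calls. Observed genotypes already supply nearly all the relationship information, and means generally suffice up to about 20% missing per marker. The technician's proposal is sound.

Fix:

1. Code genotypes as 0, 1 or 2 copies of one allele. Make sure that blanks are read as missing and have not been converted to zeros.
2. Put all 450 lines in one matrix. Apply the usual sample quality checks and remove markers that do not vary.
3. Calculate each marker's mean from its observed calls and enter that value, unrounded, in its empty cells.
4. Subtract each marker's mean from its column to obtain Z. With allele frequency p equal to half that mean, form the relationship matrix G = ZZ′/[2Σp(1 − p)].
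5. Confirm that no empty cells remain and that line identifiers match between G and the kernel weight records.
6. Fit GBLUP to the 360 measured lines, accounting for trial and block effects and estimating variance components by REML.
7. Estimate predictive ability by repeated five-fold cross-validation, correlating predictions with the withheld, adjusted kernel weights. If the panel contains distinct groups, such as two-row and six-row types, report correlations within each, since group differences can inflate the pooled figure.
8. Refit with all 360 lines, then predict and rank the 90 candidates.

Keep the original calls alongside the completed matrix, because the inserted averages are placeholders and should not be reported as genotypes.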